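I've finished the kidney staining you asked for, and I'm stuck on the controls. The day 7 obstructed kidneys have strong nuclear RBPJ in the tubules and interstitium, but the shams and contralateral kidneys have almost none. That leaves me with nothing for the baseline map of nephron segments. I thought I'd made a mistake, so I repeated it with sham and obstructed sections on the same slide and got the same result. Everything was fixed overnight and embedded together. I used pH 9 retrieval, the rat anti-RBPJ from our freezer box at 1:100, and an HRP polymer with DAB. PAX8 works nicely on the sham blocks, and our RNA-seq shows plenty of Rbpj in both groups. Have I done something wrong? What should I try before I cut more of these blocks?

I don't think you've done anything wrong. Your same-slide repeat and the PAX8 result argue against a staining error or bad blocks. RBPJ should be widespread in normal kidney, so my first suspect is the antibody.

It may be T6709, a common rat monoclonal whose staining tends to follow Notch activation rather than total RBPJ. Notch activity is low in most resting tubules and rises after obstruction, so shams could look blank with plenty of protein present. The clone may not behave this way in every tissue or lab, so we need to check it in kidney. The next possibilities are a simple sensitivity limit or a real protein increase without much change in RNA.

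Here is what I'd try, using spare sections first:

1. Check the clone and lot on the tube. Also confirm that the polymer is a mouse-adsorbed anti-rat reagent, if these are mouse kidneys.
2. Compare it with an antibody for total RBPJ, such as Cell Signaling's rabbit monoclonal D10A4 with an anti-rabbit polymer, on paired sham and obstructed sections. Keep pH 9 retrieval for about 20 minutes, and try the datasheet dilution and twice that concentration overnight at 4°C.
3. Include an obstructed section without primary, since injured kidney gives more background. Rbpj knockout tissue would be the best specificity control if we can borrow some.
4. Set the DAB time on the sham and keep it the same throughout, even if the obstructed tissue gets very dark.

If the new antibody stains sham nuclei broadly, use it for the map, with LTL for proximal tubules, uromodulin for thick ascending limbs, NCC for distal convoluted tubules and AQP2 for collecting ducts.

If both leave the shams blank, try tyramide amplification with D10A4 and blot nuclear extracts from any frozen kidney we have. Similar bands would indicate a detection problem in sections, while a much weaker sham band would support real induction. RNAscope for Rbpj is our fallback for the map.

Keep the slides you've made, because a match with cleaved Notch1 or HES1 on adjacent sections could make them a useful readout of Notch activation. For now, record the shams as "not detected with this antibody."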